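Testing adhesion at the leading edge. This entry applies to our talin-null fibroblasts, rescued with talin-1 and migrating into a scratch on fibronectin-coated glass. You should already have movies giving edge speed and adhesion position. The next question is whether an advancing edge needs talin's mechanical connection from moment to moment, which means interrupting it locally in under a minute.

1. Coexpress talin split after residue 447 as head–mCherry–AsLOV2 and Zdk2–YPet–rod. This joint bears load for minutes in darkness. Skip PhoCl and PhoCl2c, because tension does not ensure prompt release, even under intense light.
2. Choose V416L, because slow rebinding keeps links open between pulses.
3. Confirm rescue using 514 and 561 nm, because 488 nm causes release.
4. Pulse the edge repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. Weak light suffices.
5. Illuminate light-insensitive AsLOV2 controls identically to expose photodamage.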